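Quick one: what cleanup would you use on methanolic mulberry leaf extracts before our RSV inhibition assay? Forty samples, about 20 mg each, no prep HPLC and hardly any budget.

I would use a simple hexane wash in microcentrifuge tubes. It removes much of the chlorophyll and lipid that cause precipitation, toxicity and optical interference, and forty samples take an afternoon plus drying.

1. Reserve 2 mg of each crude extract for comparison.
2. Dissolve the remainder in 0.8 mL of 80% methanol in water in a 2 mL polypropylene tube, sonicating if necessary. The water keeps the phases separate.
3. In a fume hood, add 0.8 mL of hexane or heptane, vortex for 30 seconds and spin for two minutes at about 10,000 g.
4. Remove the green upper layer and repeat twice. Save the pooled washes, since some lipophilic actives may go with them. A little green in the lower layer is normal.
5. Transfer the lower layer to a preweighed tube, leaving any pellet, and dry below 40 °C under nitrogen or in a centrifugal evaporator.
6. Reweigh, dissolve at 20 mg/mL in DMSO and freeze in aliquots. Keep assay DMSO at or below 0.5%.

Try three samples and a solvent-only blank first, comparing crude, cleaned and hexane material for both RSV inhibition and cell viability. That shows whether you are discarding activity before you commit the whole set.

If remaining pigment disturbs a fluorescent readout, pass the extract through a 100 mg C18 cartridge in 80 to 90% methanol. This clears chlorophyll better, but costs more. Washing the cells before reading may be all you need.

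I would avoid charcoal and routine polyamide or PVPP treatment, because they can strip out mulberry flavonoids and other phenolics that may be your actives. Keep PVPP for a small portion of each hit, to see whether its activity depends on polyphenols.

Hexane can leave behind pheophorbide a, a chlorophyll breakdown product that can inhibit enveloped viruses in traces. Its effect varies between assays, so test a dilution series of the standard before pursuing hits. If it is active, borrow an analytical HPLC to quantify it at 650 nm, and favour hits that inhibit more than their content predicts.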